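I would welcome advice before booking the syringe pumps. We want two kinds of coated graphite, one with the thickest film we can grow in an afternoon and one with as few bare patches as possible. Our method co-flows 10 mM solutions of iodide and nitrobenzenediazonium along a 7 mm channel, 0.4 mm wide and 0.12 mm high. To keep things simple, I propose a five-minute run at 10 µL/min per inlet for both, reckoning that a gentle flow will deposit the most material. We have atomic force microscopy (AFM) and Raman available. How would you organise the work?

Use a separate recipe for each, and give both much more time. Five minutes at 10 µL/min leaves a monolayer of about 1 nm, no more than you would get at 600 µL/min. The same five minutes at 50 µL/min gives about twice that in the middle of the channel. Slow flow nearly closes the gap only after an hour.

1. For the thick samples, pump each solution at 50 µL/min, which gives a residence time near 0.2 seconds. It is a good working value, even if fine tuning might improve on it.

2. Keep that flow going for two hours to reach about 3 nm. You will have 2 nm after roughly five minutes, but growth slows after the first layer, so the last nanometre takes most of the booking. Load 6 mL of each solution per sample, plus enough to fill the tubing.

3. For the well-covered samples, keep your 10 µL/min and run for an hour, using 0.6 mL of each solution. Expect a dense film of about 2 nm with no holes visible by AFM. The intermediate flow is a poorer choice here, as it leaves holes tens of nanometres wide after the same hour.

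4. Note the orientation of every piece before removing the channel. At 50 µL/min, the film thickens and then thins along the flow path and is thinnest on the iodide side. The thicknesses to aim for apply on the centreline, 3.5 mm along, so compare samples there.

5. Image the intact film for holes, then scratch down to the substrate and measure the step by AFM. Do not rank the samples by Raman D/G ratio, which stays almost the same across regions of different thickness.

Book three hours of pumping for each pair, with two at 50 µL/min for the thick film and one at 10 µL/min for the continuous one.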